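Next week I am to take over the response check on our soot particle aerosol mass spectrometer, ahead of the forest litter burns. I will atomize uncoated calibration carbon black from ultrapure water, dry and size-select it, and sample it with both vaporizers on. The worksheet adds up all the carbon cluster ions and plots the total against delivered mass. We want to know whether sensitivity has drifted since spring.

Is there any reason to change which clusters go into the total? There would be if I were measuring fresh smoke from smoldering duff or damp, compacted pine litter. There, about 90% of the apparent black carbon comes from C₅⁺ upward, and the ratio of black carbon to organic aerosol exceeds the thermal-optical result unless the sum ends at C₄⁺. Laser charring of organics is the chief suspect, with overlapping organic fragments as another candidate.

Both explanations need organic material, though, and my particles will be bare carbon black from clean water. There is essentially nothing to char or to crowd the cluster peaks. Whatever large clusters I see will come from the standard itself and belong in its signal. Dropping them would also change the quantity I am supposed to compare with the spring value.

I'll follow the worksheet as written, summing every cluster, fitting signal against delivered mass, and comparing the new slope with the old one.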